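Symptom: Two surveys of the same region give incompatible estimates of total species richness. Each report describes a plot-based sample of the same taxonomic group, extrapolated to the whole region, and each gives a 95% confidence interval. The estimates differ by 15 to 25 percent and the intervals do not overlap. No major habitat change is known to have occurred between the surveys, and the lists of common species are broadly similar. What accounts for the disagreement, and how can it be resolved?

The likeliest explanation is that both intervals are too narrow. They describe sampling noise under a particular method and omit its bias, and a gap of 15 to 25 percent is unremarkable when extrapolating richness. Similar lists of common species offer little reassurance, because the estimates depend mainly on the rare ones.

First look for differences in effort or estimator. Chao and jackknife estimates usually rise with sample size, while logseries and species-area extrapolations can give quite different totals from identical data. Treating clumped individuals as independent also narrows the intervals unduly. The quickest test is to run both raw datasets through one estimator, such as Chao2, with plots as the units, then repeatedly subsample the larger survey to match the smaller. If plot sizes differ, compare at equal sample coverage using iNEXT in R, though this only partly corrects for it. If the gap closes, method or effort explains it.

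If either report used a logseries, check its standard error. A value near √(0.69 × alpha) suggests Fisher's variance for a species count, which ignores how little was sampled and can make the interval several times too narrow. With s species observed, U estimated unseen and far more individuals than alpha, recalculate the variance as about U + U²/(s − alpha), which still assumes the logseries holds. Then see whether the gap exceeds sampling error.

Next consider taxonomy. A team that splits morphospecies or leaves synonyms unmerged produces more apparent rarities, which inflates the estimate. Compare the numbers of species found in only one or two plots, put both lists on one checklist, and have one specialist review the doubtful vouchers. Convergence after this points to identification.

Another possibility is that the surveys sampled different things. One may have reached more habitats, worked in a better season or included smaller individuals. Map the plots, compare the protocols, and rerun the analysis using only shared habitats, seasons and size limits. If the estimates then agree, the broader survey is probably nearer the regional total.

Once the data are compatible, pool them and estimate afresh, reporting the observed count, Chao2 as an estimated minimum, and the range across reasonable models. Avoid averaging the two published figures, since both may be low. If the raw data are unavailable, quote both with their methods and effort. Should the difference matter for a decision, have one team resurvey about twenty plots from each study to separate observer effects from site effects.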